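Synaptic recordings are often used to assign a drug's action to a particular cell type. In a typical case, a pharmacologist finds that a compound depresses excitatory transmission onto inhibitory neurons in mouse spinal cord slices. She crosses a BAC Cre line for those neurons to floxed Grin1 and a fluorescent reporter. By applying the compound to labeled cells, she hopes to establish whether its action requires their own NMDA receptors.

A response that persists in labeled cells may simply come from cells that kept their receptors. Loss depends on the driver. Among hippocampal neurogliaform cells, it is almost complete with Nkx2.1-Cre, whereas Htr3A-Cre leaves around half in the normal range with the same allele. Those rough proportions cannot predict a spinal cross, which needs its own pilot.

Under blockade of GABA and glycine receptors, take the peak AMPA response at −70 mV. Then apply an AMPA antagonist and take the NMDA peak at +50 mV with an unchanged stimulus. Calculate NMDA divided by AMPA, examine the NMDA amplitude itself, and confirm some recordings with AP5. The bottom of the range in age-matched controls of that lineage defines the boundary.

If loss is uniform, pool the mutants. Otherwise, classify every tested cell after the compound has washed out, and divide the number of affected cells required by the affected fraction to obtain the workload. Graph drug response against the ratio. A response absent from null cells but preserved in neighboring escapers supports a requirement for the cell's own receptors.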